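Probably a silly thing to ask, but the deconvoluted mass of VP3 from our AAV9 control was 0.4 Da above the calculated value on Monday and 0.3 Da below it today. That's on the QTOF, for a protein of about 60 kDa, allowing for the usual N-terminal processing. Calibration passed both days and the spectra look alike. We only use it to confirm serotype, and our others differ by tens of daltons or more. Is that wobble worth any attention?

No, that's normal scatter. At 60 kDa, those errors are about 7 ppm high and 5 ppm low, which is good performance for an intact protein on a QTOF. Small changes in calibration, signal and deconvolution easily move the result that much. With your other serotypes tens of daltons away, both runs confirm AAV9 comfortably.

If you don't already have an acceptance window, 2 Da either side of the calculated average mass is sensible for this purpose. Keep the deconvolution settings fixed and note the control's mass each run, looking closer only if it falls outside that window or drifts steadily one way. You can report both results as they are.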